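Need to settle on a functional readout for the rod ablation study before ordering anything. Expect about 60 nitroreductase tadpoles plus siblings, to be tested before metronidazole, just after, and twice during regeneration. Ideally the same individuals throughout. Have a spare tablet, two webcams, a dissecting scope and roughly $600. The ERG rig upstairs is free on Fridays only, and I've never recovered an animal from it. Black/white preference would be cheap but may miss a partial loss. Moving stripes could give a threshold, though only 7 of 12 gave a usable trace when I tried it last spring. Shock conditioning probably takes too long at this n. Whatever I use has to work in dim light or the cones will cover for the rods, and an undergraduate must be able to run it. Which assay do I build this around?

I'll build it around moving stripes, measuring the dimmest light at which each animal follows. That should catch partial rod loss, allows repeated testing and can be scripted for an undergraduate. Last spring's 7 of 12 is the first thing to fix, using a shallow circular channel, broad stripes and four 30-second trials per level in alternating directions. Well-fed Xenopus tadpoles often swim too little to score, so I'll also move all groups into clean medium without food about 24 hours before each session and feed straight afterward.

The $600 should cover a light-tight box, neutral density film for the tablet, 940 nm illumination and an infrared-pass filter for a webcam with its infrared blocker removed. Film dims the screen without sacrificing contrast. I'll dark-adapt for at least an hour, then test five levels a log unit apart, dimmest first, plus a bright level to check swimming and cone vision. With four dishes at once, 60 animals take about five hours, and siblings get interleaved over a second day. Individual housing and fixed testing times keep the repeats comparable.

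First comes a pilot with ten ablated animals and ten metronidazole-treated nontransgenic siblings. I want about 80% usable controls and a clear threshold shift, with sections to confirm rod loss and check for secondary cone damage. The best fast length is uncertain, so I'll also check that fasted animals stay active and healthy after metronidazole.

If following stays unreliable, I'll run black/white preference across the same light levels in the same box. Friday ERGs can be terminal confirmation on a few extra animals per time point.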